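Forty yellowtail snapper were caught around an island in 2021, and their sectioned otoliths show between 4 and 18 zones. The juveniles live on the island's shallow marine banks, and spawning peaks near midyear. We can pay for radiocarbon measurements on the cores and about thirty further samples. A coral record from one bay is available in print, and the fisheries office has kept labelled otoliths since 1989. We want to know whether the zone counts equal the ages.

Start with how a core gets its value. Otolith carbonate records carbon mostly from the surrounding water and retains it. Since about 1980, surface Δ14C has fallen roughly linearly, so local material formed at time t holds F(t) = a − mt, where m is the annual drop.

A coral records its own patch of water. With the same slope and an offset d, it holds C(t) = a + d − mt. Changing d leaves R² untouched, so a tight fit cannot reveal it.

Matching a core formed at t to the coral at t′ gives a − mt = a + d − mt′. Hence t′ = t + d/m, and:

Estimated age − true age ≈ −d/m.

With m near 2.3‰ a year, a coral 5‰ high endorses ages about two years too young. Correctly aged fish would fall below it. Even corals near rivers can read high, so d must be measured using otolith material whose date is known independently. The procedure follows from that.

1. Select 25 to 30 archived otoliths across several sites and three decades. Use age-0 otoliths whole, and mill adult edges about 0.2 mm deep along the ridges beside the sulcus.
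2. Assign each its formation midpoint and fit F(t), with 95% prediction intervals. If other species supply the line, check that known-age yellowtail juveniles fall inside them.
3. Compare slope and level with the coral over shared years.
4. Isolate each adult core by milling and cleaning a surrounding channel, then measure it.
5. Calculate t = capture year − zones + spawning fraction + half the period sampled. Twelve zones and a six-month core give 2021 − 12 + 0.5 + 0.25 = 2009.75.
6. Adding k years of age moves that date back, so calculate S(k) = Σ[core Δ14C − F(t − k)]² for each integer from −3 to +3.

A minimum at zero supports the counts, while one at positive k indicates underageing. Nearly equal neighbours leave a one-year bias open. Support for this approach extends only to about age 20 in a few shallow-reef species from one region.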